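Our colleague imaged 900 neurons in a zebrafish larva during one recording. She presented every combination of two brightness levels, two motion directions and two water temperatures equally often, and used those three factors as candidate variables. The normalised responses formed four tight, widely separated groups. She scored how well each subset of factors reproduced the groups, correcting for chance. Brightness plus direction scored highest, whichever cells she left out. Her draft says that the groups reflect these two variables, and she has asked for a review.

The usual approach takes the variable count from the peak adjusted mutual information between clusters and nearest-variable labels, which can undercount when correlated variables or shifts between pooled sessions merge real clusters. Here, however, the balanced, fully crossed design makes the candidates uncorrelated, and a single recording involves no pooling. The tight, separate groups agree with that, and four is what two variables encoded with either sign should produce. Her peak is also stable when cells are omitted. She should report brightness and direction as planned, with no separate estimate of the count.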